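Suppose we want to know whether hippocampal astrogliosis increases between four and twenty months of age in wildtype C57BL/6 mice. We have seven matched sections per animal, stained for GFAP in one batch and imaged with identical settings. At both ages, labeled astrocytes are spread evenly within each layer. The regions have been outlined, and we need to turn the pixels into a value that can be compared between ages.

Begin with what makes a pixel positive. It passes a fixed threshold when it contains enough stained GFAP. Thicker processes and more detectable cells both add such pixels. If a section has n positive pixels, each of area a, its positive area is P = na. Pooling sections with outlined areas A gives coverage = 100 × ΣP / ΣA.

Now ask when this average could conceal a response. If a fraction f of the tissue surrounds focal lesions, then coverage = f × near coverage + (1 − f) × distant coverage. With amyloid plaques, near coverage can rise while distant coverage falls, leaving the sum flat or reduced. Findings on this vary, so in plaque-bearing tissue one checks by also measuring the area in large clusters.

These animals, however, are ordinary wildtype mice, which do not develop amyloid plaques, and their staining is evenly spread. Thus f is effectively zero, and there are no focal and distant changes to cancel.

Ordinary coverage is therefore appropriate. Calculate it per mouse and region, and compare the ages, allowing for litter and multiple comparisons.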